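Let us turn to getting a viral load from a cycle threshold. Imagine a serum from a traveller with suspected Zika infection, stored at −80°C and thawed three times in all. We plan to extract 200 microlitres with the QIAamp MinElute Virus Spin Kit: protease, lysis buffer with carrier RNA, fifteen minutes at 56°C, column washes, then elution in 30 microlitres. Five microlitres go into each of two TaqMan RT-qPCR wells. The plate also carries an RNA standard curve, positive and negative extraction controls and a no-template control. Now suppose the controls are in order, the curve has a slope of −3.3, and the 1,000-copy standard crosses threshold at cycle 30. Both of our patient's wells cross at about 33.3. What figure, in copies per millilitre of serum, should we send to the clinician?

It helps to follow the RNA from the serum to the well. Most of it starts inside virions, shielded from serum nucleases, and very little happens to it at −80°C. Each thaw may damage some envelopes and expose some genomes, but your assay needs only a short intact stretch of RNA, so infectivity can fall without much loss of signal. Three brief, cold thaws are unlikely to cost more than a fraction of a cycle, whereas a tenfold error would require 3.3 cycles. Prolonged standing at room temperature would be more worrying, but nothing you describe suggests it.

At 56°C the RNA is released into guanidine and protease, which inactivate nucleases, so those fifteen minutes are protective. Carrier RNA then helps the few genomes present bind to the column. Some will be lost during washing and elution, and standards added directly to the plate do not correct for that. Your satisfactory extraction control argues against a gross failure, and ordinary losses, roughly twofold or less, would not change the clinical interpretation or justify an invented correction.

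Your sample crosses 3.3 cycles after the 1,000-copy standard, which means tenfold less template, or 100 copies per well, taking the standard as 1,000 copies per reaction. Each well received 5 of the 30 microlitres, so the eluate held 600 copies. Those came from 0.2 mL of serum, giving 3,000 copies per millilitre. The duplicate wells are averaged, and at 100 copies their sampling noise is only about 10% each.

I would report "Zika virus RNA detected, approximately 3.0 × 10³ copies/mL of serum (3.5 log10 copies/mL)", provided 100 copies per reaction lies within your validated quantitative range, and note the three thaws in the specimen record.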